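Dear student,

A plaque assay is meant to count the Toxoplasma parasites that survive a drug, each revealed by a bare patch in a layer of host cells. Some mutants survive while growing so slowly that their patches need about twelve days. Stop at the customary week, and you pronounce them dead.

Cancer pharmacologists have the opposite embarrassment. Certain cell lines seem untouched by an inhibitor of the enzyme MTAP on day six, but succumb by day twelve, possibly after compensating for a while. One test misses survival and the other misses sensitivity, both because faster cases set the finishing time.

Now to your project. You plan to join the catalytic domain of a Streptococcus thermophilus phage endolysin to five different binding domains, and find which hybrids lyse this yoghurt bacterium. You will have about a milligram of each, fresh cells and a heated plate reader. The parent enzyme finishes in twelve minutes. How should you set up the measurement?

Your parent enzyme is the fast case, and an awkwardly joined hybrid could be the slow parasite or late-responding line. Borrow those twelve minutes, and you may discard compatible domains as incompatible.

Impaired endolysins can trace a sigmoid, lagging for more than an hour before lysing rapidly and killing about as well as their parent. I only suspect this of your hybrids, so let the first run decide. Use equal molar concentrations, start near an optical density of 0.6, and read every minute for at least three hours, longer if curves are unfinished. Correct against enzyme-free wells. Then bring me the raw traces and a table with lag in one column and maximal rate in another.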